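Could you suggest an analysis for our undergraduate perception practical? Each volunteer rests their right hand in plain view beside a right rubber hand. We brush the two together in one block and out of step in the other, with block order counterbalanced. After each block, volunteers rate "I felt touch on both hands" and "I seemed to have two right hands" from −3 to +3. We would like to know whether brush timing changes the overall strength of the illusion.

Most people would average the two ratings and run a paired t-test, and that will work for your practical.

Such averaging causes trouble when the control is a left rubber hand beside a visible right hand. With synchronous brushing, people can go on feeling touch on both hands even as ownership falls, so the touch rating dilutes the difference. You use a right rubber hand in both blocks and change only the timing. Brushing out of step should weaken both experiences, so both items contribute to the effect.

1. Average each volunteer's two ratings within each block.
2. Subtract the out-of-step score from the synchronous score.
3. Plot these differences to check for extreme values or strong skew.
4. Calculate t = mean difference/(SD of differences/√n), with n − 1 degrees of freedom, where n is the number of volunteers.
5. Report the mean difference and its 95% confidence interval.

A reliably positive difference means that synchronous brushing strengthened the illusion overall.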